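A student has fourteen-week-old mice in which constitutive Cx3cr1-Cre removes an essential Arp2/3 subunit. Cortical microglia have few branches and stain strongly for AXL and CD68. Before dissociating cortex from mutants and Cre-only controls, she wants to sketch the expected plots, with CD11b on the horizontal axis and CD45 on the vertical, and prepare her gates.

Each dot's position reflects antibody bound to two surface proteins on one cell. Neither axis measures branching, AXL or CD68. Predicting an upward, rightward shift therefore assumes that all these features change together, as they often do in inflammation.

After developmental Arp2/3 loss, however, activation markers can rise while identity markers fall and CD45 stays low. Hence she should draw the mutants at roughly control height. Cells are also affected unequally, with some retaining CD11b and others losing much of it. Hence she should draw two clouds, one near controls and one well to the left.

It follows that a CD11b threshold copied from controls could remove the left cloud. She should first take live, single CD45-positive events, remove those bearing CD3, CD19, Ly6C or Ly6G, and display the entire horizontal axis beside a fluorescence-minus-one sample. If both clouds appear, she should report low/(low + high) per animal, since one median hides a split. This prediction rests on a single model and allows a small CD45 increase, so she should measure both intensities within each gate.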